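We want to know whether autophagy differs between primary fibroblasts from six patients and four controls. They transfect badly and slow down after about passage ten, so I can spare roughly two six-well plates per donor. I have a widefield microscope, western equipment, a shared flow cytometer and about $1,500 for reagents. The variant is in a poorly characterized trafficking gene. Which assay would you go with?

I'd measure endogenous LC3B flux by western, with and without bafilomycin A1. It needs no transfection and helps separate reduced autophagosome formation from poor clearance, either of which a trafficking defect could cause.

1. Use four wells per donor: full medium and EBSS, each with DMSO or 100 nM bafilomycin for two hours. Your twelve wells then cover three independent runs. First check on spare control cells that 200 nM gives no further accumulation.

2. Seed about 150,000 cells per well and treat at 70 to 80% confluence, feeding the day before. Match passages, ideally below eight, because senescence alters lysosomes. Include patients and controls in every batch.

3. Lyse directly in 60 to 80 µl of hot SDS buffer to conserve material. Run 10 to 15 µg on a 15% gel, transfer to 0.2 µm PVDF, and probe for LC3B and p62, starting at 1:1,000. Normalize to total protein, with a pooled reference lysate on every gel.

4. Calculate flux as LC3-II with bafilomycin minus LC3-II without. Low LC3-II with little rise suggests reduced formation, whereas high LC3-II with little rise suggests poor clearance, especially if p62 is also high.

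5. Average the runs and plot one point per donor. Six versus four will only reliably reveal large differences, so a negative result won't exclude a mild defect.

Antibodies, bafilomycin and consumables should come to roughly $1,100 to $1,300. If you can borrow a LAMP1 antibody, seed leftover cells on coverslips, since enlarged or misplaced lysosomes would be a useful lead for this gene.

If protein yield is too low, switch to LC3 immunofluorescence with the same four conditions. Fibroblasts are flat enough for widefield, and you can count puncta in 50 to 100 methanol-fixed cells per condition, blinded. Flow cytometry for LC3 after saponin extraction is better if you suspect distinct subpopulations, but loses cells during washes. I'd skip dye kits, because altered lysosomes can confound them.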